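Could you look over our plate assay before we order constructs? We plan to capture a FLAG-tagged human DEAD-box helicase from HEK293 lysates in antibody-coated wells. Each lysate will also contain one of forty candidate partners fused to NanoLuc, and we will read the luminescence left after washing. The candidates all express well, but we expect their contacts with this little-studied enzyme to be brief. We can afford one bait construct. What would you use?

Your wells report only complexes that survive washing, and these helicases release substrates through magnesium-dependent ATP turnover. Order full-length wild type and try stopping that turnover at lysis. A Vasa-style motif II E→Q mutant could hold RNA yet bind partners worse, giving you false negatives.

Lyse in 1 mM EDTA, 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 5 mM DTT, 0.1% NP-40 and protease inhibitors, adding neither magnesium nor ATP. On a second plate, swap EDTA for 5 mM magnesium acetate. On a third, use magnesium plus AMP-PNP. Confirm that the coating and reporter tolerate these buffers.

Capture for an hour at 4°C and rinse three times in matching buffer. Divide luminescence by captured bait, measured by ELISA, and check each candidate against bait-free wells.

Keep hits from either nucleotide state, because partners can have opposite preferences. EDTA's benefit is established for very few helicases, so let the plates decide, and judge metal-dependent complexes in magnesium. Follow up positives with reciprocal endogenous immunoprecipitations and binding to purified helicase.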